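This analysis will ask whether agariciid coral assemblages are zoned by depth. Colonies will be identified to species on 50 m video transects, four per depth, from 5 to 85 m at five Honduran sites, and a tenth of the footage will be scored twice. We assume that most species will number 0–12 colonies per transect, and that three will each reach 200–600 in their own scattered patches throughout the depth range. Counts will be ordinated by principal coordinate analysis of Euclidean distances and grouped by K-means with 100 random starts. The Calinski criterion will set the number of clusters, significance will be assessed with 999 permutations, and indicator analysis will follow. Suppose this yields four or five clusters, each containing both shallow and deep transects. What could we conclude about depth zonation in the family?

Let's walk the counts through each step and ask what else it does to them. Video scoring can confuse similar agariciids and blur zonation. Rescoring catches inconsistency, though not consistent mistakes, but a few misidentified colonies will barely move these clusters.

Euclidean distance looks neutral, yet it weights species by their squared count differences. A patch of 400 colonies contributes 160,000, whereas a sparse species going from 12 to zero contributes 144. Even ten perfectly zoned sparse species would supply only about 1% of one patch's contribution. Principal coordinate analysis faithfully preserves that imbalance.

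K-means then separates patches of each abundant species from transects with no patch, readily giving us four or five groups. Because the patches occur at all depths, so will the groups. Random starts and the Calinski criterion simply find that partition reliably, and indicator analysis will name the species that created it. Permuting labels of clusters built from those same counts gives us no independent support. We would get much the same output whether the other species were sharply zoned or completely indifferent to depth.

We could therefore conclude only that three abundant species are patchy across the depth range, leaving zonation in the family unresolved. We should reanalyse with presence-absence data or counts standardised within species, and repeat without the three dominants. Converting to transect proportions alone would still let them swamp their patches. Then we should test depth directly, using constrained ordination with permutations within sites, and plot each species against depth.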